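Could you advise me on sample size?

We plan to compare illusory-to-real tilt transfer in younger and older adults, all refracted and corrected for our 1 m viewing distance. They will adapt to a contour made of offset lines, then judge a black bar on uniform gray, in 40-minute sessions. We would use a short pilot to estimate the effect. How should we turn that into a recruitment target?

Blur in the older group is the obvious worry, but your refraction takes care of defocus. I would look instead at the irrelevant pattern that is present during adaptation and absent at test. Losing such a pattern weakens aftereffects, perhaps because adaptation depends on context.

Here the inducing lines disappear, so your pilot may show almost no transfer. You would then calculate an enormous sample, or recruit two groups who look alike because both are near zero.

Transfer depends partly on background similarity, so fix the display before counting people. Draw the bar over continuous lines with the inducers' orientation, width, spacing and luminance, placed midway between their positions. Include gray and orthogonal lines of equal mean luminance as comparisons, and allow time for an unadapted baseline on each. Existing evidence comes from few observers, so base recruitment on the size and variability of your own matched-background aftereffects in both age groups.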